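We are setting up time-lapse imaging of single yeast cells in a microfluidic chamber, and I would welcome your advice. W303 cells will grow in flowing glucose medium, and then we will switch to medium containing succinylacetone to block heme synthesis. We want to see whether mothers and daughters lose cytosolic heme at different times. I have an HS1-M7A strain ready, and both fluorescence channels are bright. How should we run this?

Make an HS1 strain before recording the movies. Bright fluorescence shows that the sensor is expressed, but it does not show that there is heme bound to lose. M7A earned its reputation in S288C derivatives, where defective Hap1 leaves it about 20-50% filled. W303 has functional Hap1 and a much smaller free pool, which is normal for it. M7A is usually nearly empty there, so mothers and daughters could both give flat traces despite real depletion. HS1 should begin near 70%.

Verify the HAP1 genotype, then calibrate each sensor in your strain using the same optics as the movies. Take R as background-subtracted eGFP/mKATE2. Obtain R_empty from heme-depleted cells and R_full from permeabilized cells saturated with hemin, and calculate occupancy as (R − R_empty)/(R_full − R_empty).

Next, image both strains untreated in the chamber. Evidence for the W303 baselines is sparse, and M7A sometimes runs considerably higher, so commit to the sensor whose downward range most clearly exceeds your measurement noise. If occupancy is surprisingly high, consider peroxide and check catalase activity. Report the traces as occupancy.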